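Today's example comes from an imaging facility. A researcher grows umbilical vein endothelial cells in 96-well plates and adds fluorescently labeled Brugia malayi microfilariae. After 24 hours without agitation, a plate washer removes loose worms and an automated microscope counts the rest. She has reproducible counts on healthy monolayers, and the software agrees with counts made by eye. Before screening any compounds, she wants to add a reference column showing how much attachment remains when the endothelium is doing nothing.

What belongs in that column? Fixed cells are tempting because they store well and survive the washer. But aldehyde treatment can make a monolayer hold at least ten times as many worms, and the microscope will faithfully count binding to that altered surface. Unfixed cells inhibited with azide tend to stay near the live level.

She should therefore begin with a sodium azide dilution series reaching into the millimolar range. Each well gets two hours at 37°C and five washes with warm phosphate-buffered saline. She picks the lowest dose that shuts down metabolism and leaves the sheet confluent.

Now comes the essential check. In companion wells, she measures metabolism and images coverage, both after washing and at 24 hours. Cells can recover from azide, and then she would merely be comparing two live columns. A short video of normally moving worms checks for carryover.

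Each assay plate then carries live, azide-treated and coated cell-free columns. Serum must be identical because complement promotes binding, and the cell-free column should be nearly empty. A fixed column, if she wants one, asks a separate question about surface chemistry. For that, she pilots a worm load that puts live wells above background yet leaves fixed wells with separable objects and plenty of unbound worms.

Her replicates are independent experiments, however many wells she images. Each supplies d = ln(treated count/live count). She exponentiates mean(d) ± t × SD(d)/√n, using n − 1 degrees of freedom, and plans enough runs for the azide comparison. A 90% interval inside her preset equivalence margin indicates that attachment needs no ongoing metabolism. Lower binding with intact cells and worms suggests a role for activity, while a rise confined to fixed cells implicates the fixative.

Support for this pattern is limited, and laboratories disagree. On your own instrument, test fixation and azide side by side.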